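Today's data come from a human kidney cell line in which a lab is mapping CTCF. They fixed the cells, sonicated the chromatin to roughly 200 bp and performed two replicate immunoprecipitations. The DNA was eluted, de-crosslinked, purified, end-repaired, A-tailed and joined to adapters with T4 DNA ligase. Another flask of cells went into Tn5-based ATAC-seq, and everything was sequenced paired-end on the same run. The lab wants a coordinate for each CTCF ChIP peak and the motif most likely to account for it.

The usual approach is to slide the two strands' read starts toward each other and take the summit. Its weakness is that it assumes those starts flank the crosslink. When ChIP libraries are made by on-bead tagmentation, that assumption can fail. Both strands' 5′ ends turn up on both sides, inserts tend to be longer, and the position blurs.

So look at how these adapters were attached. They were ligated to purified, sonicated DNA. Tn5 touched only the ATAC sample, which plays no part in this calculation. Our ChIP reads begin at the breaks on either side of the protein, and we can proceed in the standard way.

First, align the pairs, remove duplicates, inspect the insert sizes and call enriched regions. Record each read's 5′ coordinate, remembering that for a reverse read this is the right-hand end of its alignment.

Second, choose strong peaks containing one isolated motif, and plot the strands separately around those motifs. Use a 200 bp window for detail and a 2 kb window to see any shoulders. You should expect a broad forward lobe on the left and a broad reverse lobe on the right, up to about one insert length apart.

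Third, measure that separation and call it d. Move forward ends right by d/2 and reverse ends left by d/2. If d were 120 bp, for example, you would move each by 60 bp. Smooth the combined profile and take the summit in each peak.

Fourth, measure how far summits fall from isolated motifs and how closely the replicates agree. Use those distances to set your tolerance.

Finally, assign each summit to a motif within that tolerance, and mark candidates closer together than the tolerance as unresolved. That gives the lab its coordinates from the libraries it already has.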